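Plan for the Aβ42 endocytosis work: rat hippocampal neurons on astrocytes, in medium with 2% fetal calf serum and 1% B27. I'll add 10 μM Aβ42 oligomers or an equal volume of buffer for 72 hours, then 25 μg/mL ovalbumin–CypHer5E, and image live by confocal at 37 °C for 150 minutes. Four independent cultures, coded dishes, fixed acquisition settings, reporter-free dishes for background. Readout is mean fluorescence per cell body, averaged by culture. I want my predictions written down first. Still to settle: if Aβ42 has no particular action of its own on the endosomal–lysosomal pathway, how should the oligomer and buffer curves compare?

CypHer5E is dim at neutral pH and brightens in acidic compartments, so cell-body fluorescence should build as ovalbumin is taken up and delivered to endosomes and lysosomes. For the curves to separate, the treatment has to change uptake, acidification or clearance of the reporter.

The control is buffer alone, so could three days with 10 μM of any added protein load the pathway enough to reduce uptake? That would require the peptide to add substantially to the protein the cells already take in. At about 4.5 kDa, 10 μM Aβ42, counted as monomer, is 45 μg/mL. The 2% serum supplies roughly 700–800 μg/mL of protein, including nearly 10 μM albumin, and B27 adds more albumin on top. The peptide therefore raises total protein by only a few percent, against a background that both groups have been endocytosing throughout. An inert protein at that dose would make no appreciable difference, so buffer is an adequate comparison. If Aβ42 binds membranes, concentrates in lysosomes or resists digestion enough to impair them, that is an action of its own, which is what I am testing for.

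Without such an action, both groups get the same reporter concentration, temperature and acquisition settings, and should handle the ovalbumin alike. Absolute brightness will vary between preparations, so I'll compare oligomer and buffer dishes within each of the four cultures.

Prediction: if Aβ42 has no particular action on the pathway, the two background-subtracted curves should overlap within experimental scatter. Both should start near zero and rise over the 150 minutes, with the same lag, the same slope and the same final fluorescence.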